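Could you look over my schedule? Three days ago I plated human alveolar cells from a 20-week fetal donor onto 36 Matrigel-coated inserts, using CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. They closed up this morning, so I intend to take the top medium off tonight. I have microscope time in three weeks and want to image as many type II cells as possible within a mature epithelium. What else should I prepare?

Your sheet has only just closed, which means it is still mostly type I-like. The HTII-280+ type II cells build up on top of it afterward, and submersion favors that buildup. Draining tonight would leave you fewer to image.

Keep medium above and below until day 14, changing it every two to three days. Then empty the upper chamber and feed the same formulation from beneath. Your booking falls on day 24, giving ten days of air to develop junctions and surfactant production while maintaining the population. If the booking moves forward, a week submerged and a week in air is workable.

The evidence behind these dates is narrow, so spare some submerged inserts for staining today and on days 7, 14, and 21. Score HTII-280+ cells per hundred nuclei and per area, and lift when they level off, probably near one cell in ten. Avoid counting by pro-SP-C, which almost all these immature cells express. Finally, carry a few early-lifted and never-lifted inserts to day 24 to distinguish the effect of air from that of age.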